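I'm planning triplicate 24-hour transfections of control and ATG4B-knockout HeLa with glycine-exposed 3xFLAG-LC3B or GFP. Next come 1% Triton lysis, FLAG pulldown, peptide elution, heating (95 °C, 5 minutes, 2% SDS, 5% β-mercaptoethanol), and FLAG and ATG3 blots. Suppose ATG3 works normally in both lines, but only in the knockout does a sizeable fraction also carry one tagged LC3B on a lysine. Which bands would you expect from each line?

Let's start with sizes. ATG3 runs at roughly 40 kDa and tagged LC3B at roughly 18–20 kDa, so one of each gives about 60 kDa. Because the glycine is already exposed, both lines can load LC3B onto ATG3's catalytic cysteine. Our beads will therefore capture thioester-linked ATG3, plus some noncovalently bound ATG3, from both lines, along with the lysine conjugate from the knockout.

Could the thioester survive and mimic that conjugate, given that they have the same mass? We have about 0.7 M β-mercaptoethanol against, at most, roughly micromolar thioester, so the reagent cannot run out. Even near pH 7, we have around a millimolar of reactive thiolate, and at 95 °C in SDS we can roughly estimate a cleavage half-life of seconds to tens of seconds. A substantial surviving band would need a half-life of minutes, against our 300 seconds of heating. We should therefore see a trace at most, while the lysine isopeptide bond stays intact.

Now we follow the pieces. Cleavage happens after capture, so the released ATG3 remains in our sample and runs at its ordinary size. Any ATG3 carrying both a lysine-linked and a thioester-linked LC3B loses the latter, dropping from about 80 to 60 kDa.

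On the ATG3 blot, we expect one band near 40 kDa from control cells, and two from the knockout, near 40 and 60 kDa. Their ratio reflects what the beads captured, so it won't give us the modified fraction in cells. On the FLAG blot, both lines should show strong free LC3B near 18–20 kDa, possibly with a slightly faster lipidated band, especially in the knockout. Only the knockout should show the matching 60 kDa ATG3 conjugate, perhaps among other LC3B conjugates. The GFP eluates should contain none of these bands.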